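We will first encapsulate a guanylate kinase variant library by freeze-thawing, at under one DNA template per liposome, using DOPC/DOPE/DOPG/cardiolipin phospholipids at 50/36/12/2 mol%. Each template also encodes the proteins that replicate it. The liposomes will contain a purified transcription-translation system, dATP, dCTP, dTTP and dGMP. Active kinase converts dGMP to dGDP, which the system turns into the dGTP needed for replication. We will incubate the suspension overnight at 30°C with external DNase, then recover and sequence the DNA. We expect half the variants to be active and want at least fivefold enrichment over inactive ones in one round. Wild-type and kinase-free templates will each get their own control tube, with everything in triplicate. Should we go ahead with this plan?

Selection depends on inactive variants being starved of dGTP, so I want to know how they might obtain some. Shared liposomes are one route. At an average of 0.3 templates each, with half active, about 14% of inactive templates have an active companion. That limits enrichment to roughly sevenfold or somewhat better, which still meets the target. That leaves little margin for a second route, so could nucleotide arrive from neighbouring liposomes? Charge should slow its passage, but the incubation lasts all night and half the templates encode producers. The kinase-free tube has no producers nearby, so it would look clean either way.

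Those arguments do not give a leak rate. It has been found experimentally in such freeze-thawed liposomes, and could not be read off the recipe, that cross-feeding can pull enrichment below fivefold. Escaping nucleotide is the presumed cause. Cholesterol, which tightens lipid packing, lessens the effect without abolishing it.

Hold the library and start with DOPC/DOPE/DOPG/cardiolipin/cholesterol at 35/25.2/8.4/1.4/30 mol%, keeping occupancy near 0.1 to limit shared compartments. Encapsulate wild-type and kinase-free templates separately, then compare their amplification alone and in a 1:1 mixture made after the final thaw. Extra kinase-free amplification in the mixture reveals cross-feeding, and you should proceed only if wild type still leads comfortably beyond fivefold. I trust this test, though support for that exact cholesterol level is thin.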